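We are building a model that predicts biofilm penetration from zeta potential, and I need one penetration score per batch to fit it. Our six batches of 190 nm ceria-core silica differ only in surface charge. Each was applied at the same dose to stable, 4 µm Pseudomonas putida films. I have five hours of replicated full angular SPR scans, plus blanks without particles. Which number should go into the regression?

Score each batch by its gain in reflectivity at the plasmon minimum, R, which reflects scattering or absorption near the gold. Angle shifts could make your model predict biofilm loosening, since they can trend downward for roughly eight hours with or without penetration.

Fit the dips locally without rescaling, calculate R(5 h) − R(injection), and subtract the blank's change. Check that each gain is sustained and exceeds replicate noise. Treat this as a lightly validated, relative score, and confirm depth by confocal imaging before fitting, because restructuring also raises R.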